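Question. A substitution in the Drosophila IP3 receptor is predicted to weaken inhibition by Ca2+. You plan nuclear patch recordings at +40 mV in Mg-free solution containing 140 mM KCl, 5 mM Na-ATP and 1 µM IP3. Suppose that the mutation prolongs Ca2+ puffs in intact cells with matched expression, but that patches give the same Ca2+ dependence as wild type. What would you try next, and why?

Model answer. The phenotype vanishes when cytosol is replaced by a solution that supplies one regulator in great excess. Such an excess can push a protein into a state in which a defect no longer shows, so the solution should be questioned before the hypothesis.

The likely excess is free ATP. Cellular ATP is mostly bound to Mg2+, whereas this pipette has no Mg2+ to bind it. The patches may therefore understate the mutation's effect, and lead us to abandon a correct prediction.

Changing IP3 is an unpromising next step. In human IP3R1, saturating ATP can conceal weakened inhibition at both 1 and 10 µM IP3, while 100 µM ATP, near the EC50, reveals it. Whether the fly receptor shares this behaviour needs testing.

I would determine its ATP EC50 and repeat the comparison near that value, retaining 5 mM as a second condition. I would rebuffer and measure free Ca2+, and sample well beyond 10 µM, to 300 µM or more. If ATP was concealing the defect, the mutant should be more active on the falling limb at the lower ATP level.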